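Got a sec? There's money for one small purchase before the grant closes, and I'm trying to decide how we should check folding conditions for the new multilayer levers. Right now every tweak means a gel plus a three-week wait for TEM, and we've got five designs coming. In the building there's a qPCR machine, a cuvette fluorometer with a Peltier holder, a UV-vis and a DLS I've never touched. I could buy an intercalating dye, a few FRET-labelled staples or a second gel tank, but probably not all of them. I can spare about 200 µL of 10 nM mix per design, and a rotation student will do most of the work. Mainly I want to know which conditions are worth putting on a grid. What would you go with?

Use light scattering to find where and how fast each design folds, and buy the dye, SYBR Green I or EvaGreen, to compare magnesium levels in parallel by qPCR. Neither signal proves correct shape, so let the gel decide what goes on a grid.

If the DLS has temperature control and a 20 µL cell, record static intensity, which climbs as the scaffold gains staples. Hold at 67 °C for 15 minutes, then cool in 1 °C steps of 30 minutes, noting which give large rises and how soon they plateau. Allow a day per design. The fluorometer also works, with excitation and emission both at 350 nm, if you have a small enough cuvette.

For qPCR, use four 15 µL wells per design at 10, 14, 18 and 22 mM MgCl2. Denature as above and cool from 65 to 40 °C at about an hour per degree with frequent reads, since folding can happen above 60 °C. All five designs fit on one plate. Include staples-only wells to subtract background. Use the least dye that gives a clear signal, trying 0.1 to 1× on a structure you trust, because it can shift the transition. Have the student plot the derivative and find the cooling peak, as melting usually occurs several degrees higher.

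Then fold six to eight 15 µL samples without dye, at two magnesium levels. Step through just the folding window, allowing 10 to 30 minutes for fast steps and an hour for slow ones, then cool quickly to 4 °C. A few hours is often enough, and further warm time seems mainly to add multimers. Include your usual ramp for comparison. That uses at most 200 µL in total.

Run 10 µL of each on a cooled 2% agarose gel with 11 mM MgCl2, beside a scaffold lane. Pick the one or two with the sharpest, fastest monomer band and least material in the well, and stain grids from the remainder straight away, as they keep. Book the TEM now so the wait overlaps the screening.

FRET staples would be better if the question became whether one particular hinge closes, but they report on one site and may not transfer between designs. A second tank only wins if gels are your bottleneck.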